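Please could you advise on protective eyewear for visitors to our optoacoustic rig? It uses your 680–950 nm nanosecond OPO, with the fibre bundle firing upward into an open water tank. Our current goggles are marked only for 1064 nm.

Please don't use your current goggles, as a 1064 nm rating gives no assurance at 680 to 950 nm. Keep visitors outside while the laser is enabled until you have suitable replacements.

Ask your laser safety officer to approve eyewear with:

- Continuous coverage from 680 to 950 nm, plus any accessible pump or idler light, including 532 and 1064 nm where applicable.
- Optical density calculated from your maximum pulse energy, pulse duration, repetition rate and bundle geometry. OD 5 to 7 is common, but your rig needs its own calculation.
- A nanosecond pulse rating, shown under EN 207 as R with the required LB number.
- Side protection and a fit over prescription glasses.

The upward beam is the main hazard because anyone leaning over the tank could look into it, and the water will not attenuate it enough. Much of this range is barely visible or invisible, so a faint glow can be dangerous. Fit an opaque, laser-rated, preferably interlocked lid, screen transparent walls, and clamp the bundle. Close the shutter before moving samples, and have visitors remove watches and stay behind a marked line.

For occasional visits, a camera feed viewed outside the room is simplest. Otherwise, send us your model, serial number and bundle details so we can confirm the output specifications for the calculation.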